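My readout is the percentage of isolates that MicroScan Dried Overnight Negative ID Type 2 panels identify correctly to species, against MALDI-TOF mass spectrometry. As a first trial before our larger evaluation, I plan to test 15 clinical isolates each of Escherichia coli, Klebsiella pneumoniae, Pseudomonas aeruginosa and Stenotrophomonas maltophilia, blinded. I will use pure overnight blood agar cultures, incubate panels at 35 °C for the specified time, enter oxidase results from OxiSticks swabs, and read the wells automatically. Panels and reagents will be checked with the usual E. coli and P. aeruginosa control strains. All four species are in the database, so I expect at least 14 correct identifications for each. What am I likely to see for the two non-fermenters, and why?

To get 14 of 15, I need pure cultures, working panels, enough growth, and reactions that match each species' database profile. Pure overnight cultures and the control strains cover the first two, and MALDI-TOF is a sound reference for these species. Being in the database only helps if the profile I supply resembles the stored one.

Non-fermenters give fewer positive wells, but both species should grow at 35 °C within the specified incubation, and I have a P. aeruginosa control to check that. A mucoid or slow isolate could cost me an occasional identification. With sparse profiles, though, a single heavily weighted result matters more, and I enter one of those by hand.

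I am assuming that the oxidase swab gives the answer the database expects. P. aeruginosa is strongly positive, so that is safe. S. maltophilia is conventionally listed as negative, but that label is less firm than it sounds. Some isolates react weakly or late, and the call depends on reagent sensitivity, growth medium, inoculum and reading time. A sensitive swab loaded with growth from blood agar could plausibly read positive. If the software expects a negative, that entry would push it towards an oxidase-positive non-fermenter or a low-probability result, even with every well read correctly.

Would my controls catch this? E. coli is clearly negative and P. aeruginosa clearly positive, so both would pass while a borderline species was being scored positive. Blinding and automatic reading would not correct the entry either. Because all 15 isolates share the same medium and swab type, the problem could recur across the group, and two failures are enough to miss my target.

I therefore expect P. aeruginosa to reach or come close to 14, while S. maltophilia is at real risk of falling short, possibly well short, through positive oxidase entries. I cannot put a number on that before testing.

I will run the trial, reading each swab strictly within the manufacturer's time limit and noting weak reactions. For any misidentified non-fermenter, I will also reinterpret the same well results with the oxidase entry reversed, reporting this separately from the blinded score. If that restores S. maltophilia, the oxidase step is what I need to fix before the larger evaluation.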